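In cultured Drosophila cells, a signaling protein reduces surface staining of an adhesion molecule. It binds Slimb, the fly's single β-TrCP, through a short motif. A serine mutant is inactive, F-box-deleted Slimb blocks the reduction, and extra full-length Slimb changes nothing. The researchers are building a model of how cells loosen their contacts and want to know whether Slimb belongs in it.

Any partner using this motif could be lost when it is mutated or covered. These results therefore establish only motif dependence, despite the inert control. It follows that Slimb must be removed while the site stays available.

Compare wild-type and mutant protein in Slimb knockout and add-back cells, dividing staining by each background's empty-vector value. A wild-type advantage that disappears and then returns shows ligase dependence, whereas one that survives knockout supports another role. Surviving RNAi is inconclusive because some Slimb remains. The precedent, HIV-1 Vpu, is disputed, so test your fly cells directly.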